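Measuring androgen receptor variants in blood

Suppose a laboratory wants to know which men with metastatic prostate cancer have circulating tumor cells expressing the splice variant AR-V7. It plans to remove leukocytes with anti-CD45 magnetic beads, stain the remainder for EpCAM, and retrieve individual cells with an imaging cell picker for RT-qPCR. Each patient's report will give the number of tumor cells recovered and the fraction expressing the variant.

The bead step needs changing, because nothing it removes will reach the picker. In metastatic colorectal cancer, some CD45-positive, EpCAM-positive blood cells are tumor cells with altered chromosome copy numbers. Imaging shows CD45-positive tumor cells in several other carcinomas too. Prostate samples therefore need checking, since depletion could remove cells that express the variant.

1. Prepare mononuclear cells from 5 mL of fresh blood without depletion, and block Fc receptors. Begin with several patients and equal volumes from healthy donors.

2. Stain for viability, nuclei and EpCAM. Pool CD3, CD14, CD16, CD19, CD20 and CD56 in one lineage channel to mark leukocytes, and give CD45 another channel.

3. Pick live, nucleated, single cells that are EpCAM-positive and lineage-negative, noting their CD45 status. If the suspension is too crowded, first flow-sort all live EpCAM-positive events.

4. Hold lineage-positive, EpCAM-positive cells separately. Some breast tumor cells in blood carry CD3 or CD14, and some pancreatic ones show CD16, so the previous step offers only a partial rescue. Its losses and purity have not been measured.

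5. Inspect both groups, rejecting leukocytes and doublets. Call a subset candidate tumor cells if it exceeds healthy background. Appearance can mislead, so where possible compare single-cell copy-number profiles with the patient's leukocytes. Pick spares, as about three quarters can fail sequencing quality control.

6. If CD45-positive candidates are absent or match background, count none. Before believing an empty result, show that you can recover spiked tumor cells grown for about 16 hours across a permeable insert from leukocytes and verified as CD45-positive and lineage-negative.

7. Assay AR-V7 alongside a prostate transcript such as KLK3, and report each subset separately.

Run the assay without the beads, and continue saving both lineage groups even after a patient yields only CD45-negative cells.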